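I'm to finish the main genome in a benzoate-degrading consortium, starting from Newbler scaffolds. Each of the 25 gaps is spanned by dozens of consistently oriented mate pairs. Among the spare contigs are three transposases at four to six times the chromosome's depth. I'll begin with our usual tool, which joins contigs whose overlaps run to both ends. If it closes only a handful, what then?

Most people would suspect false scaffolding, but dozens of consistent pairs per gap make that unlikely.

What bothers me more is that one formal requirement decides which candidates I ever see. If a group of real cases inherently lacks that feature, the whole group drops out. Listeria surveys that require fingerprints from two enzymes lose entire resident clones this way, because those clones give no pattern with one enzyme.

My vulnerable group is the transposase bridges. Their depth says that each contig represents several copies, and its tip may follow the flank of just one. At every other copy the tool would reject a correct join, and I'd order needless sequencing.

My next move, then, is to accept strong local overlaps despite a mismatching repeat tip. I'll BLASTN the 1,000 bases facing each gap against all contigs, starting at over 95% identity within the alignment, and check that hits point into the gap. There's no established limit on tip length, so I'll look at each. Then I'll delete the disagreeing tip, let the unique flank supply that stretch, and merge with the shared bases included once.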